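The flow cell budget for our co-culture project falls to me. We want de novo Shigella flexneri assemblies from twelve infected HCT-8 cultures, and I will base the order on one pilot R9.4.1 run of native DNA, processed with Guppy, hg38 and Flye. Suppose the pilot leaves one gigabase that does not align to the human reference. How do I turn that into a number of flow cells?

I mustn't treat that gigabase as Shigella coverage. It still holds human repeats, which assemble into false plasmids, and using all of it leaves the chromosome snarled with the largest plasmid. I should budget on the reads I will actually assemble.

I'll basecall the pilot with the all-context modification model, keeping tags, and subtract the host. Then I'll total the bases in reads showing 6-methyladenine at one or more sites for Dam, the bacterial methylase that human cells lack. That total divided by genome size is my usable depth per flow cell. The order is twelve times our desired depth, divided by that figure and rounded up. If roughly nine-tenths of the bases dropped out, the naive budget would be about tenfold short.

Is this sure to deliver finished genomes? With our setup, I can rely on selection for a chromosome and plasmids consistent with the known genome. I can't promise closure, since a few chromosome pieces of uncertain orientation may remain. I'll quote for draft genomes and order from the pilot's selected yield.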